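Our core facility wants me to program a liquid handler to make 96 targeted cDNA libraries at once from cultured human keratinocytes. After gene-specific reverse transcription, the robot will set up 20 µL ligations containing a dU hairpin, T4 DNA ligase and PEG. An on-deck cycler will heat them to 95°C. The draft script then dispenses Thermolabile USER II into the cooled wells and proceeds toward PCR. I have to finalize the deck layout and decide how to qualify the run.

The deck needs a purification station between the heating and the digestion. Automation leaves the chemistry unchanged, so dispensing into those wells would open only about 10% of the ligated molecules. The others would amplify badly. Cleanup should forfeit roughly a tenth of the DNA while making most of it cleavable, for something like an eightfold net gain. A longer incubation or larger enzyme dose has not been shown to do the same.

I will build the run in this order.

1. I will specify a hairpin with its dU in the base-paired stem, because a loop dU is cut less completely.
2. The robot will raise each cooled ligation to 50 µL with water.
3. It will bind and wash the samples on a silica plate that retains short single-stranded DNA, then recover 16 µL in water. If the plate cannot manage that volume, I will pause for spin columns.
4. Each well will receive 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL, followed by 15 minutes at 37°C.
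5. Another silica purification will clear most of the released adapter fragments before they can form dimers with primers.
6. A pilot amplification will set the new cycle number.

Wells of adapter in ligation buffer would pass even when the real samples fail, so they cannot qualify the run. Instead, I will send a fixed-length cDNA mimic through the full script, heat step included, and split it into equal portions with and without enzyme. From the intact ligated band on a denaturing gel, I will calculate cleavage as 1 − (treated signal / untreated signal).

I cannot assume that a plate recovers as well as a spin column, particularly at low input, so I will test it with an oligonucleotide of product length. Multiplying cDNA input by ligation efficiency, both recoveries and the cleaved fraction will estimate the usable template per well.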